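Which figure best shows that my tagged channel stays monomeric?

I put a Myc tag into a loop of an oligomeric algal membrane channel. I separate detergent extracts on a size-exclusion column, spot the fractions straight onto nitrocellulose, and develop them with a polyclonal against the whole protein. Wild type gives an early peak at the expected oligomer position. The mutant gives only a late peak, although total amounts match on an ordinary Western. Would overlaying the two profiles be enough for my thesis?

Your fractions reach the nitrocellulose without being denatured, so each profile traces antibody binding to largely folded protein, just as a native gel blot does. If Myc disrupts a dominant epitope and subunit contacts bury others, the serum can miss the oligomer yet stain the monomer well. A small oligomer pool could also fall below detection. Your Western cannot rule out either explanation.

The essential additions are a Myc probe and an independent activity test, since the tag may be buried too.

1. Establish that the mutant reaches its membrane, using fractionation and protease accessibility with a protected protein to show that the membranes are intact. Verify that the detergent solubilizes it.
2. Spot the same fractions twice, and develop one set with the polyclonal and one with anti-Myc. Do likewise for untagged wild type, an active variant tagged at another site, and a null if you have one.
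3. Optimize each antibody concentration on undenatured spots, and inspect short and long exposures.
4. Record 100 or more bilayer insertions over at least three membranes, and see whether wild-type conductance steps occur. Crude material requires a null preparation alongside it. Those steps indicate assembly only if conductance varies with subunit number. Test transport or complementation in cells too, preferably at the natural expression level.
5. Pursue any conflict by running the early fractions on an SDS Western or analyzing them by mass spectrometry. This follows from principle, so validate it on the wild-type peak.

A specific oligomer peak with either probe shows that some complex exists, but peak areas will not give the percentage assembled. If activity survives without a peak, consider a hidden, rare or detergent-labile oligomer, or a conducting smaller species. Only late peaks with both probes, together with a matching functional change, support an assembly or stability defect, possibly an indirect one. For now, your caption can say only "oligomer not detected."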